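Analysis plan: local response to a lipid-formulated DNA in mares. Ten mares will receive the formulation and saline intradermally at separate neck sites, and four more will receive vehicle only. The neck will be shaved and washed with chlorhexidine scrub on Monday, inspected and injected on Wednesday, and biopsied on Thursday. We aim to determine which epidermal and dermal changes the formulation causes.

The usual analysis takes rested saline sites as an intact baseline, but shaving and scrubbing can leave equine skin microscopically ulcerated and inflamed days later. Passing Wednesday's inspection will not exclude this, so we expect lesions in controls.

All injection sites will receive identical preparation, including local anaesthetic. We will additionally biopsy untouched skin and prepared, uninjected skin. Because ulcer frequency is poorly known, pilot biopsies will estimate it first.

A blinded reader will grade the epidermis, papillary dermis and reticular dermis separately. Ulceration will be attributed to the formulation only where it exceeds the same mare's prepared controls. Similar ulceration across uninjected, saline and treated sites will be attributed to preparation. In that event, epidermal safety will be reported as undetermined, since existing injury could conceal an effect.

Calprotectin-positive cells will be averaged over five random fields per dermal layer, omitting epithelium, and compared within mares. The vehicle-only group will help show whether a systemic response has raised counts at treated mares' saline sites.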